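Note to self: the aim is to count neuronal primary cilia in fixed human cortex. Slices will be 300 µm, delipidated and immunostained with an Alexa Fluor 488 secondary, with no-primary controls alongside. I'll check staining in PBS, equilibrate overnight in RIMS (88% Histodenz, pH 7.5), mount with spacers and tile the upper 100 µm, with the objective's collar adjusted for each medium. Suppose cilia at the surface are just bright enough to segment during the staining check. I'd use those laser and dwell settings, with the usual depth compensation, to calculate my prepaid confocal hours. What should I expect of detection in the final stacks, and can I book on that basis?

Cilia that are only just segmentable in PBS leave no allowance for signal loss, and the final stacks will be collected in a different chemical environment. Refractive index matching reduces scattering and aberration, which helps at depth. At the surface there is little scattering to remove, so clearing offers little gain over the reference image.

Meanwhile, the medium can affect the dye itself. This RIMS is a very concentrated solution of Histodenz, an iodinated aromatic compound, and such compounds can quench fluorescence. Alexa Fluor 488 on an antibody is exposed to the solvent, and overnight equilibration will bring the medium into contact with label throughout the slice. There is thus a real risk that the tissue becomes more transparent while its cilia become dimmer, by an amount the PBS check cannot reveal.

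Other explanations for lost signal are less pressing. A pH of 7.5 suits this dye, collar adjustment addresses spherical aberration, and spacers prevent compression. No-primary controls identify lipofuscin and nonspecific secondary binding, although they cannot reveal real cilia that have dropped below threshold. Depth compensation offsets attenuation relative to the surface, so it would leave a loss already present at the surface uncorrected.

The reasonable expectation is therefore that detection will be marginal at best and may well be worse, with faint cilia missed even in the top planes and counts biased downward. More laser power might recover them at the cost of bleaching, while longer dwell or averaging would multiply scan time across every tile.

The hours should not be booked from the PBS settings. First equilibrate one stained slice overnight in RIMS and acquire a 100 µm stack in a region already viewed in PBS. If the same surface cilia still segment and deeper ones remain clear, book on the original estimate. If they do not, raise power and dwell until segmentation is reliable, and calculate the booking from that stack's acquisition time.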